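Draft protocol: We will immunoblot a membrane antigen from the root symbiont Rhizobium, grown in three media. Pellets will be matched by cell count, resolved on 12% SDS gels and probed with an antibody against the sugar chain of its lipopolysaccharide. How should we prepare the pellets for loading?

Comments: Unequal growth might seem troublesome, but matching cell counts handles that. The customary preparation involves heat, which can strip a mixture of its frailer components. Heating a digest of the milk protein lactoferrin can weaken its antibacterial action, possibly through aggregation. On blots, boiling can erase even a small, soluble, membrane-associated protein such as ComFC, which is why new protein targets merit an unheated comparison.

That loss requires a signal that depends on a protein. Yours comes from a heat-stable carbohydrate, so prepare it conventionally.

1. Boil the pellets in SDS sample buffer for ten minutes.
2. Digest with proteinase K at 60 °C for an hour.
3. Load equal cell equivalents, with no unheated lanes.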